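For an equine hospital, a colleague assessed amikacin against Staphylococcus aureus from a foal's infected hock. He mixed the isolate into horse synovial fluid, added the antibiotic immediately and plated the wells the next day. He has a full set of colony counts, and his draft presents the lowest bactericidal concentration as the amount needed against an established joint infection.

His design models prophylaxis, because the drug arrived before the bacteria could aggregate. An established infection can contain microscopic aggregates or visible clumps, and even the small ones are highly tolerant. He should repeat the work, timing the dose by size.

1. Choose the target. Examine an entire fresh or fixed aspirate for clumps, then stain with SYTO 9 and record each aggregate's greatest width by confocal microscopy. Failing that, use 5–30 µm for the microscopic form, a provisional range based on little human material.
2. Establish the timing. Shake 10^5 CFU/ml at 200 rpm and 37°C. In bovine fluid, that range takes about 6 hours and visible clumps about 9. Findings vary among laboratories, and horse fluid may differ, so image this isolate and lot in the final vessel from the first hour to beyond the sixth.
3. Treat both sizes, since efficacy may differ. Dose the microscopic arm when most cells are in the target range and no clumps show, starting again with less incubation if they do. Dose the other arm once clumps are visible. Add one volume of double-strength amikacin in synovial fluid directly to each culture.
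4. Measure the starting load in parallel wells. Bath-sonicate for 5 minutes and digest with 100 µg/ml proteinase K for 30 minutes at 37°C, or each clump will count as one cell. Verify separation by Gram stain and compare counts with a resazurin standard curve.
5. Include broth and immediately dosed synovial fluid at the same load, so that cell number cannot explain a difference.
6. Centrifuge after 24 hours and read the MIC. Disperse again and plate to find the concentration leaving no more than 0.1% of the load at dosing.

The revised draft should report each size separately and limit its conclusions to free-floating bacteria.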